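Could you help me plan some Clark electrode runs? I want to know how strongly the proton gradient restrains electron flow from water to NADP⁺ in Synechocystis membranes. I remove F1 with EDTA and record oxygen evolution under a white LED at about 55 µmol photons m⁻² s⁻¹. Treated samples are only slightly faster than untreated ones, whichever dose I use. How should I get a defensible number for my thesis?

The natural first move is to divide the treated oxygen slope by the untreated one at equal chlorophyll. That will underestimate the restraint. EDTA also releases phycobilisomes, which harvest light but contain no chlorophyll, so your treated membranes capture fewer photons. Oxygen evolution suffers just as NADPH formation does. Replace the antennae before taking the ratio, and a gain of around a third may become about twofold.

1. Prepare phycobilisomes at 20 °C in 0.8 M potassium phosphate, pH 7.0. Give lysate 30 minutes in 2% Triton X-100, clarify, and spin through 0.25–2 M sucrose steps for 16 hours at 150,000 × g. Recover the blue 0.75–1.0 M band.
2. Quantify phycocyanin as (A615 − 0.474 × A652)/5.34 and allophycocyanin as (A652 − 0.208 × A615)/5.09, both in mg/mL.
3. Hold membranes (20 µg chlorophyll/mL) for an hour at 4 °C with 10 mM EDTA in 10 mM sodium phosphate, pH 7.5, containing 5% sucrose, 5% betaine and 5 mM ascorbate. Sonicate on ice for six 30-second rounds at 50% duty.
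4. Switch from EDTA to 10 mM MgCl₂ and wash twice, for an hour each at 150,000 × g.
5. Give treated and untreated membranes phycobilisomes amounting to about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll per milliliter. Leave them dark for 20 minutes at room temperature, then pellet. This step matters most, so increase the addition until the slope stops responding.
6. Record light-minus-dark slopes at 30 °C with 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺. Check that the signal clearly exceeds electrode drift.
7. Run reconstituted, untreated membranes with 2 mM ADP, with and without 5 µM FCCP, and immunoblot for F1 and phycobiliproteins.

Report the ratio between the reconstituted samples alongside the FCCP ratio. If it falls short, suspect incomplete stripping or damage. The twofold expectation has a narrow basis, one strain at one intensity, so let your own FCCP control set the target.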